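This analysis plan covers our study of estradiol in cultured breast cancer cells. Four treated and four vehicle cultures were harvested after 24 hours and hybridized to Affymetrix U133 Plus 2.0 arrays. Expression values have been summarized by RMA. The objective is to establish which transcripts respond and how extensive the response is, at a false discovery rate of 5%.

Testing will follow inspection of M-versus-A plots (log difference against mean log intensity), because skew remaining after RMA can generate most of a list of modest hits. If the trend departs from zero, we will select 5,000 rank-invariant probe sets through four equal rounds of discarding those with the highest rank variance across all arrays, re-ranking between rounds. Using only this set, to protect unbalanced regulation, we will fit each array's deviation from the gene-wise trimmed mean against intensity by lowess (span 0.25). We will subtract the curves from all probe sets, confirm flattening, and then test.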